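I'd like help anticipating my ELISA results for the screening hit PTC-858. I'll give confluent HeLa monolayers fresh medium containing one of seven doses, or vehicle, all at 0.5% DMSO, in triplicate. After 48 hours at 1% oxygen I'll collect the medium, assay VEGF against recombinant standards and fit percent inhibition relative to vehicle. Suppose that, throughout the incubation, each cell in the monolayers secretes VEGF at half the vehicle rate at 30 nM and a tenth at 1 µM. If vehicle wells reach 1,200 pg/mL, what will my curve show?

A cell in these wells starts in fresh medium, so no VEGF secreted before dosing remains to dilute the drug's effect. Over the first few hours, dissolved oxygen falls, HIF accumulates and secretion rises. That lag would matter if the compound acted only late, but the stated fractional suppression holds throughout the incubation. The accumulated VEGF therefore keeps the same ratio to vehicle, whatever the time course. Brief reoxygenation at collection cannot appreciably alter 48 hours of accumulated protein.

The compound could also reduce the number of secreting cells, making inhibition look stronger. The monolayers are already confluent, however, which limits how far vehicle wells can outgrow treated ones. Even a 20% deficit in cell number averaged over the whole incubation would only move 50% inhibition to 60%, and 90% to 92%. A large distortion would require substantial early death, which nothing here suggests, and the cells are described as continuing to secrete throughout. A viability reading at harvest would document this, but the suppression is already specified per cell.

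Once secreted, VEGF may partly bind to surfaces or be degraded. At these low concentrations, losses should be roughly proportional and largely cancel against vehicle. Any small medium background would mainly affect the lowest readings and can be subtracted using a medium blank.

The curve should therefore track the per-cell effect, showing about 600 pg/mL, or 50% inhibition, at 30 nM and about 120 pg/mL, or 90% inhibition, at 1 µM. Half-inhibition relative to vehicle will fall near 30 nM, although a fitted midpoint could be slightly lower if the curve plateaus near 90%. Samples should be diluted as needed to keep the 1,200 pg/mL vehicle wells within the standard range.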